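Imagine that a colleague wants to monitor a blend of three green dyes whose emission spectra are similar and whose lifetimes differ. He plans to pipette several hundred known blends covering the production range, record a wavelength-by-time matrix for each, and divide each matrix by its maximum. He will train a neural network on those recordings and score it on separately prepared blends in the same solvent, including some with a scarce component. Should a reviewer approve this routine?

A hasty review would wrongly reject the single scale factor per matrix. That choice is risky when a network learns from summed pure references and is validated on more sums, because it can look excellent while overlooking a minor dye in real mixtures.

Here, the training examples are themselves measured blends. There is no jump from synthetic to real data, and the separately prepared blends test the task he actually cares about. Nothing calls for rescaling individual channels. Approve the plan with whole-matrix normalization, and judge it by its test error as usual.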